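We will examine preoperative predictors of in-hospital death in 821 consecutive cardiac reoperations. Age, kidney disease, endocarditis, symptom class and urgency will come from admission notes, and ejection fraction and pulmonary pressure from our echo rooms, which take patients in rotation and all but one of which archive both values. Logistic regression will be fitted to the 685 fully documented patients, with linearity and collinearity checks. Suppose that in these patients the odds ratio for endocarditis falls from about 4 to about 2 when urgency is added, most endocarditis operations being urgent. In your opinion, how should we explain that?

Before interpreting the drop, I would consider whether excluding 136 patients could have distorted it. That would matter if the sickest emergencies skipped echo, but your gaps appear to come from one room that doesn't archive, with rooms assigned by rotation. This is essentially unrelated to prognosis, so it should cost precision without appreciable bias. The overlap between endocarditis and urgency could also make their coefficients unstable, but it would need to be nearly complete. Urgent operations for other reasons help separate them, and your collinearity checks would reveal trouble.

The clinical sequence is more informative. Endocarditis often makes surgery urgent through sepsis, valve destruction or heart failure. Adjusting for urgency therefore removes part of the risk that endocarditis itself brings, so calling the drop confounding would undersell the disease.

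I would report both estimates and explain that endocarditis carries about four times the odds of death, and about twice the odds among patients of the same urgency. The attenuation is consistent with part of its risk running through the acute deterioration that forces urgent surgery. Both variables can stay in the model, but avoid saying that half the effect is mediated, because odds ratios don't divide up that simply.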